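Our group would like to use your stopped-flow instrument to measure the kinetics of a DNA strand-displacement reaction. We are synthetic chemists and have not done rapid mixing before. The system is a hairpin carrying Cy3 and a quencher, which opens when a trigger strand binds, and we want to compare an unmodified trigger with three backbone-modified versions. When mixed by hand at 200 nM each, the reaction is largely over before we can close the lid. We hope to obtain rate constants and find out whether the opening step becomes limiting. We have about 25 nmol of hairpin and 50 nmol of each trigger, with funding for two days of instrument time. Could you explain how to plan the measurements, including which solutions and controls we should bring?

Plan to hold the hairpin at 20 nM and vary each trigger in excess, using 0.2, 0.5, 1, 2, 5 and 10 µM. These are final concentrations, so prepare everything at double strength for 1:1 mixing. Allowing 0.6 mL per concentration for priming and about five shots, each series uses roughly 22 nmol of trigger. Loading volumes vary, so leave the top concentration unmade until you have seen the actual consumption.

Bring 30 mL of 40 nM hairpin, your remaining stocks and 500 mL of filtered, degassed buffer. Use the buffer from your manual test, all from one batch, because rates depend strongly on salt. Check stock concentrations by UV, allowing for the modifications. Fold the hairpin at about 1 µM by heating to 95 °C for two minutes and cooling on ice, adding any magnesium afterwards.

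For controls, you need buffer alone, hairpin against buffer for baseline and bleaching, and pre-opened hairpin for the full signal. The last reveals whether you are losing amplitude in the dead time, typically 1 to 2 ms. A scrambled trigger is a useful specificity check.

Work at 25 °C, exciting near 530 nm with a roughly 570 nm long-pass emission filter, and record for at least seven half-lives. Spend the first day on controls, the unmodified trigger and one analogue, and the second on the other two and a repeat of the reference. Go from low to high concentration, rinsing thoroughly between triggers.

Fit each trace to an exponential as you go, and plot the observed rate constant against trigger concentration. A straight line gives the second-order rate constant as its slope. A plateau indicates that a first-order step, such as opening or branch migration, has become limiting, and a hyperbolic fit gives its rate. If the plot is still straight at 10 µM, use spare trigger for a 20 µM point. Should that also fall on the line, report your fastest rate as a lower limit for opening.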